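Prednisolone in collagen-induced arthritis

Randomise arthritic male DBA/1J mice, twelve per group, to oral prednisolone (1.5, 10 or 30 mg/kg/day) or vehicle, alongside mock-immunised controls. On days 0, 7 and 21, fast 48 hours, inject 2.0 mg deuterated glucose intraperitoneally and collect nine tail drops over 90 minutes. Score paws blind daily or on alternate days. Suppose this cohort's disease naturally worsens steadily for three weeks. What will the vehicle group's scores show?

Let's draw the natural course as a rising line, then mark the three fasts on it. Fasted glucose tracer tests were developed in humans and otherwise healthy animals, typically with an overnight or shorter fast. They assume that fasting sets a metabolic baseline while leaving the condition under study alone. Does an arthritic mouse meet that assumption?

For a mouse, 48 hours without food is starvation, costing roughly 15–20% of body weight. Leptin falls sharply, corticosterone rises, and T-cell and inflammatory responses are suppressed. Our arthritis depends on those responses and is steroid-sensitive, so we are effectively giving the vehicle group an anti-inflammatory treatment. To bend the curve, it need only offset a few days of worsening, which is likely, especially with two fasts a week apart.

What about injection, handling and tail drops? These cause brief stress, and 2 mg of glucose is a small load, so we expect little from them beside the fast.

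The vehicle scores will therefore probably stall or dip around each fast, then climb again over the days after refeeding. The clearest rise should come between the second and third fasts, while the last may depress the final scores. Fasting every group doesn't rescue the comparison, because milder control disease leaves prednisolone less to suppress and may understate its efficacy. We should shorten the fast to roughly 4–6 hours or test glucose in a separate cohort, also avoiding weight loss that could reach humane endpoints in already sick mice.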